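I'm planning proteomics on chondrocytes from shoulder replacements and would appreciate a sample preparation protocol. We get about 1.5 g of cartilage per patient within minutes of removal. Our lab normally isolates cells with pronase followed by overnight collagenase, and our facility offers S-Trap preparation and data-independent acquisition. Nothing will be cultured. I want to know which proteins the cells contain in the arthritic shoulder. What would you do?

Fix the freshly cut fragments in 0.1% paraformaldehyde for 2 hours at 4°C before you digest them. Left alive, chondrocytes react to isolation, shifting hundreds of proteins in ways you could mistake for arthritis. Speed and translation inhibitors won't stop signaling or the loss of unstable proteins. Don't borrow the 4% histology solution, which may compromise recovery.

After a PBS wash, give the tissue 1 hour in 0.1% pronase and a night shaking in 0.1% type I collagenase, both at 37°C. It will still release cells. Strain at 100 µm, spin at 300 × g for 5 minutes, wash thoroughly and snap-freeze. With 5% SDS lysis and S-Trap digestion, your facility should quantify around 7,000 proteins.

For your first few patients, fix half the material only after digestion. The half fixed first should have more BNIP3 and CDKN1C and much less HMOX1, NOS2 and MMP3. If not, mince finer and fix earlier. Direct comparisons with rapid inhibitor digests or undigested proteomes are lacking, so describe your results as approximately native.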